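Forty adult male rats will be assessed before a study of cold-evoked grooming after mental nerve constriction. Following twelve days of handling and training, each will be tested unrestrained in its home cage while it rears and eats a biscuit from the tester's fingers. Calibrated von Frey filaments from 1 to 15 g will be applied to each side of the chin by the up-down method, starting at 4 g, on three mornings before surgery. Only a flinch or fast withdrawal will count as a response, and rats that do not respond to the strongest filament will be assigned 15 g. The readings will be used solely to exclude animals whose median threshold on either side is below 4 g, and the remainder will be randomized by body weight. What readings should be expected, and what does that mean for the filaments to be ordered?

A rat that is rearing for a biscuit has a strong reason to keep its head where it is. Feeding tends to suppress withdrawal, the chin is already moving and being touched, and twelve days of handling will have removed much of the startle that a filament might otherwise cause. Since only a flinch or fast withdrawal counts, I expect many healthy animals to ignore 4 g and every step above it. Their scores will pile up at 15 g, meaning only that they did not respond within the range.

Does that ceiling cost me anything? It would if I needed baselines from which to measure a fall after surgery, because I could not know how far above 15 g each rat began. But the outcome is cold-evoked grooming, and allocation is by body weight. These readings only decide which side of 4 g an animal falls on, and a rat is retained whether its threshold is 16 g or 60 g. Stiffer filaments would change no decision, and they would increasingly push the head aside before bending.

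The biscuit could also distract a mildly sensitive rat enough to let it pass. I cannot exclude that, so I would describe this as a screen for marked sensitivity during feeding. Any such animals will be randomized with the rest, adding some variation without systematically favoring a group. Wrongly excluding a normal rat worries me less, since chewing movements do not count as responses and the median of three mornings protects against one jumpy session.

I therefore expect most readings at or near 15 g, some lower, and few if any exclusions. I am only moderately sure how many will reach the ceiling, but I am confident that the proportion does not affect the purchase. Starting at 4 g, with filaments on both sides of it, puts the measurements where the decision is made. I will order the 1 to 15 g set as planned, with nothing heavier.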